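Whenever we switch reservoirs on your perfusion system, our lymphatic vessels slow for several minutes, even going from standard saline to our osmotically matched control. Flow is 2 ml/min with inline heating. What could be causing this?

My best bet is a brief temperature dip, since lymphatic frequency is very temperature sensitive and inline heaters can lag when cooler solution arrives. Split one batch of saline between two reservoirs and switch between them with a fine thermistor beside the vessel. If pumping still slows, the switch itself is responsible.

- If temperature dips by even half a degree, prewarm both reservoirs to 37°C and shorten or insulate the tubing after the heater.
- If temperature holds, suspect stale solution in the idle line, where bicarbonate buffer loses CO2 and turns alkaline. Check the pH of the first millilitre, gas both reservoirs equally, use low-permeability tubing and flush to waste just before switching.
- If slowing starts before new solution could arrive, look for a flow surge, bubble or change in bath depth, which alters transmural pressure. Match reservoir heights and flow rates, and add a bubble trap.
- If the saline-to-saline switch does nothing, measure the pH and osmolality of both solutions. A control matched to a hypertonic test solution can itself slow pumping, as can replacing NaCl with sugar, so compare your treatment against that response. Check which sugar you use, too. Even at constant osmolality, sorbitol slows rat diaphragm lymphatics, and high glucose can slow mouse popliteal ones. Try mannitol with glucose unchanged, checking it against a saline time control, as it may only be dependable for about 20 minutes.

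If a small transient persists, feed both reservoirs through one pump and a valve with minimal dead volume. Include a sham switch in every experiment and analyse a fixed window after recovery, such as 10 to 15 minutes after switching.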